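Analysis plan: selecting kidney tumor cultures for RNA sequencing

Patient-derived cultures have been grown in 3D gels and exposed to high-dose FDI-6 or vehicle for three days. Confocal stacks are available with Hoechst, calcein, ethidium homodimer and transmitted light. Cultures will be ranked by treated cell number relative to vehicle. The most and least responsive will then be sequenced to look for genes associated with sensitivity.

High-dose FDI-6 can leave cells without a Hoechst-visible nucleus, sometimes about half of them, and ethidium may not label them. Nuclear counts could therefore rank a culture as depleted when it has mainly lost staining, and the gene associations would inherit that error.

Cells will be defined from calcein without nuclear seeds or roundness filters. Ethidium-positive cells will be added, bodies seen only in transmitted light flagged, and inseparable colonies reported separately by number and size. DNA will be segmented independently and assigned to bodies, with every body retained.

Ranking will use mean treated body count divided by mean vehicle body count, reviewed alongside the dead-cell and colony data. The fragmented fraction and f, defined as cells without detectable nuclei divided by all cells, will be separate outcomes. Nuclear size will always be accompanied by f.

Before cultures are selected, counts must agree with blinded manual body counts in every condition, and vehicle f must be near zero. Because the cause of signal loss is unresolved, any claim of DNA loss will require another DNA dye.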